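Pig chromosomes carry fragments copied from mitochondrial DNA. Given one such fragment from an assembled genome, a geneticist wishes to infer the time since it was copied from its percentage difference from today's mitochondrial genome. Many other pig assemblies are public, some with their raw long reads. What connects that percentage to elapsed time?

Both sequences accumulate substitutions after the copying event. Their Kimura distance K, which corrects for repeated changes, therefore gives an age of K/(Vmt + Vnuc), where the denominator sums the segment's mitochondrial rate and the nuclear rate.

It follows that any proportional error in K passes straight into the age. It also follows that every pig carrying this insertion should yield about the same answer, since the event happened once.

Yet certain pig insertions show about 2% divergence in some assemblies and about 10% in most, which shrinks the apparent age roughly fivefold. Agreement among copies must therefore be tested.

Find the locus by its nuclear flanks in many assemblies from different pipelines, and align each copy to the same mitochondrial genome. For any copy several points higher in identity, build a consensus from that animal's raw long reads anchored in unique flanks. If it is more diverged, dating it is a sensible first attempt, though not a proven remedy. If it matches, the sequence is real but cannot date the event alone. Where reads are missing, use the lower identity that many assemblies share.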